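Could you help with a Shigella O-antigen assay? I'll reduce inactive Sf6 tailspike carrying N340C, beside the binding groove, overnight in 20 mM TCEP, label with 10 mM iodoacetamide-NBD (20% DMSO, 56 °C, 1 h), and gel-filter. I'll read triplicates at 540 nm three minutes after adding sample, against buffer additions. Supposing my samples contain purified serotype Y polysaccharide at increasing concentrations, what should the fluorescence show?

I start with what the dye should sense. Serotype Y O-antigen is a natural ligand of Sf6 tailspike, and the inactive protein should bind it without cleaving it. NBD fluoresces weakly in water and more strongly when shielded, so polysaccharide settling beside residue 340 would most likely brighten it, although the size of that change depends on local geometry.

My first concern is the TCEP, which apparently remains during labelling. Phosphines react with iodoacetamides, and 20 mM is enough to consume 10 mM dye eventually. However, the exposed cysteine is reacting at the same time, and initially sees an enormous excess of dye. For labelling to fail, TCEP would have to react much faster than the thiol. If their rate constants were similar, I would roughly estimate half the sites labelled before the dye ran out. Partial labelling seems likelier than none, and unlabelled protein is dark, so it would mainly reduce the signal. The TCEP stock does need neutralizing, since its hydrochloride could acidify the buffer and suppress the thiol reaction.

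I also wonder about an hour at 56 °C in 20% DMSO. That would unfold many proteins, but this tailspike is an exceptionally stable trimeric beta-helix, so I expect its groove to survive. Some labelling at other residues could add constant background, but would have to dominate to hide the response. Gel filtration removes the DMSO, free dye and TCEP adduct before the measurement.

I therefore expect fluorescence at 540 nm to rise above the buffer additions as serotype Y polysaccharide increases, then level off as the binding sites fill. Three minutes should be enough to see this, though the lowest concentrations may not have fully equilibrated. Exciting near 480 nm is suitable, and desalting before adding dye would be a sensible way to improve a weak signal.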